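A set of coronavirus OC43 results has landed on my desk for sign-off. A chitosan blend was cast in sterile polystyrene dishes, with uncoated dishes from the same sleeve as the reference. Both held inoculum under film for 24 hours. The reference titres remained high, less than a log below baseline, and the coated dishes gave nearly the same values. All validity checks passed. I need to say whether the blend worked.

Could the reference be hiding an effect? That happens with active substrates such as stainless filter, which can strip out upwards of four log of OC43 in a wet day. There I would want a time-matched inert surface and a short drying retest. But my reference already is inert plastic, and the virus survived well on it, so more dishes would only duplicate it. I will subtract the coated mean log titre from the uncoated one as usual, and sign off that the blend showed no meaningful activity against OC43 under these conditions.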